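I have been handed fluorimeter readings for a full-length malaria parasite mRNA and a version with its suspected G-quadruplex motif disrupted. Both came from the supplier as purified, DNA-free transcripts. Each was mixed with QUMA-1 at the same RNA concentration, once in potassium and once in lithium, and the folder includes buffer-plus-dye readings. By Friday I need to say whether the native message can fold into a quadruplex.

Can I assign this brightness to RNA? I would hesitate with fixed parasites, because their nuclear DNA seems to supply much of the QUMA-1 signal, and I would need nuclease controls to separate the contributions. These cuvettes contain DNA-free transcripts, so that competing source is absent and the ordinary analysis applies.

I will subtract each buffer's blank and compare potassium with lithium for both transcripts. If potassium boosts the native message's fluorescence and disrupting the motif reduces that boost, I will report evidence that it can fold in vitro.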